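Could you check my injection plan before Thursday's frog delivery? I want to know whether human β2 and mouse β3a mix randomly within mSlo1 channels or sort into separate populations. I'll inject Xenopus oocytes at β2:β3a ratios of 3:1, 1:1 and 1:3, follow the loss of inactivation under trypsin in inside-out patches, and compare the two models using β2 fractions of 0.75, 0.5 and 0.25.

Change the series to 1:4, 1:8, 1:12 and 1:24, and let the fit determine the β2 fractions. When these two subunits share an oocyte, each unit of β2 cRNA counts for about six of β3a, even though β3a does well by itself. All three of your mixes would be dominated by β2. Both models would start from the wrong composition and might fail to converge.

Keep β2 equal to α by weight, and use one set of stocks and one batch of oocytes. Include each β subunit alone with α to obtain its digestion time constant, which will be around sevenfold longer for β2.

The extra β3a gives clear slow tails, but the bias persists. For each mix, calculate the β2 fraction as p = sQ2/(sQ2 + Q3), with Q2 and Q3 the injected β2 and β3a amounts and s an adjustable β2 advantage. Fit each model to all four trypsin time courses at once, sharing a single s, and choose between mixing and sorting on those fits.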